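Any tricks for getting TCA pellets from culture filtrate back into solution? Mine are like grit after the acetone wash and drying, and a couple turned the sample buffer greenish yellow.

The grit is most likely from overdrying, and the yellow is residual TCA acidifying the bromophenol blue. Both are usually rescuable. Add 1 M Tris base, 1 µl at a time, until the samples turn blue, because the protein dissolves poorly while acidic. Then sonicate in a bath for 5 to 10 minutes and shake at 70°C for another 10, adding more sample buffer if needed. Spin before loading.

For stubborn pellets, try 8 M urea with 2% SDS in 50 mM Tris pH 8 for an hour at room temperature. Don't boil those, since hot urea modifies proteins.

Next time, remove the TCA, spin again briefly and take off the last drop. Wash twice with 1 ml of cold acetone, breaking up the pellet each time to release trapped acid. Air dry for only a few minutes, until the liquid has just gone, and skip the SpeedVac. Wetting the pellet with 10 µl of 50 mM NaOH for a couple of minutes before adding sample buffer also helps.

If the pellets are large, check whether your medium contains albumin, which precipitates with everything else. With protein-free medium, a 3 kDa spin concentrator lets you avoid pellets altogether.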